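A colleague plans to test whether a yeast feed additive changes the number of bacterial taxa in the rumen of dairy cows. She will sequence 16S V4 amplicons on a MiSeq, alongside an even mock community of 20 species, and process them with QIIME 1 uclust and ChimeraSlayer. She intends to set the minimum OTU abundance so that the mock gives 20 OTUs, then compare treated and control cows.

The sequencing plan is sound, but the rule for setting the minimum should change. With this software, a 20-species mock can retain 100 or more OTUs after light filtering. Forcing that down to 20 takes a severe threshold, which can delete real mock members and might also hide rumen taxa that respond to the additive.

Most of the excess comes from the pipeline, so that is where to deal with it. She should remove OTUs with one or two reads, then those under 0.005% of the dataset's reads, and look for all 20 species by name. If several times too many OTUs remain, she should examine the extras for chimeras and contamination and reprocess with UPARSE, mothur or a denoiser. These usually leave no more than about a dozen spurious OTUs.

She can then compare higher and lower thresholds on the mock and replicate rumen libraries, with treatments concealed. Losing mock members or credible, recurring rumen sequences means the threshold is too high.

The plan can proceed with those replicates added, and she should claim an additive effect only if it survives both rarefying and changes of threshold.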